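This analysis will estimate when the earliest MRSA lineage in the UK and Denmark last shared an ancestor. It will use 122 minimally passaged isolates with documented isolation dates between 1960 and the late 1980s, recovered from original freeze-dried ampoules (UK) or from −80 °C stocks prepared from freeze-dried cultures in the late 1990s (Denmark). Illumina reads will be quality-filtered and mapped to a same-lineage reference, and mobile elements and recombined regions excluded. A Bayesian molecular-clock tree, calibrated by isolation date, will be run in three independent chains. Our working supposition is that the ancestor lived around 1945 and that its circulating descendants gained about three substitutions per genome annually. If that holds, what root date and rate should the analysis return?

Let's start with what the calibration assumes, which is that each genome stopped changing on its isolation date. Could mutations have accumulated in storage? Freeze-dried and frozen cells do not replicate, so we lose the main source of substitutions. Some chemical damage can occur in dried cells and become fixed on revival, but we would expect a few changes at most. Compare that with the signal: roughly 25 to 30 years of sampling gives us 75 to 90 substitutions between the depths of the earliest and latest tips. Older isolates would need tens of extra changes to flatten that slope seriously, which is implausible with minimal passage.

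We also have an asymmetry that won't cancel exactly, because the Danish isolates were regrown before freezing. That adds only tens of generations, probably yielding zero or one mutation per genome. Even three would amount to just a year of evolution.

So, if our supposition holds, we should recover a root near 1945, with an uncertainty of roughly several years either way, and about three substitutions per genome annually. Over approximately 2.8 million bases, that is about 1 × 10⁻⁶ substitutions per site per year, with the 1960 isolates lying around 45 substitutions from the root.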